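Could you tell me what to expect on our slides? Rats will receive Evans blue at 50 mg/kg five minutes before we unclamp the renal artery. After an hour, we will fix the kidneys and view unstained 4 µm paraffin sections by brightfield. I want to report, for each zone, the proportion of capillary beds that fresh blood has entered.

You will be looking for a tracer in a very thin, processed specimen, where lack of colour needn't mean that it never arrived. The short light path or loss during processing may be responsible. In post-ischemic kidney, dye that has escaped the vessels can go unseen, so a count of blue tubules would badly underestimate leak.

But tubules don't enter your proportion. You are counting vessels, whose labelled contents stay clearly blue, and the number will be the same however much unseen albumin lies around them.

Expect colourless tubules, even from a dark blue kidney, and score as planned. Blue red cells mark blood that arrived during reperfusion, while unstained cells were already there. Swollen vessels crammed with blue cells suggest trapping, and unstained glomeruli and capillaries suggest failed reflow.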